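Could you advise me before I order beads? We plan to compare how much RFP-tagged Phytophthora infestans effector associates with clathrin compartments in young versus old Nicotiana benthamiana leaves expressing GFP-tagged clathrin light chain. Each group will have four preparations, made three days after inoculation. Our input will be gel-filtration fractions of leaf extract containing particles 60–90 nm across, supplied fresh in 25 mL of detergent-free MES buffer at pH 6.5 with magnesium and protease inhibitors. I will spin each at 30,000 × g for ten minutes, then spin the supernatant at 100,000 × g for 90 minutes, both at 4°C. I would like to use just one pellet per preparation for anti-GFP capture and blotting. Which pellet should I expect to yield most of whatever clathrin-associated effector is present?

Free coated vesicles should stay up in the first spin and come down in the second, but let's check that this holds for our material.

Taking a rough sedimentation coefficient of 250 S, or 2.5 × 10^-11 seconds, the first spin moves a vesicle about 2.5 × 10^-11 s × 294,000 m/s² × 600 s = 4.4 mm. The second gives 2.5 × 10^-11 s × 980,000 m/s² × 5,400 s = 13 cm. Cold buffer will shorten both distances by roughly a third. With a path of a few centimetres in a 25 mL sample, we would lose a small share in the first spin and collect nearly all the rest in the second.

Could the effector be on something larger? In crude infected leaf extract, clathrin on plasma membrane sheets, endosomes or membranes around haustoria might well pellet early. Our input has already been selected for particles of 60–90 nm, however, so those structures should be largely absent.

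Could the particles have clumped since sizing? Mildly acidic buffer with magnesium favours clathrin assembly, but coat assembly does not itself imply that vesicles aggregate. The fractions are fresh, and there is no freezing, pelleting or antibody addition before the first spin to encourage large clumps.

We could also lose the association if the coats fell off or the cargo escaped. MES at pH 6.5 with magnesium stabilizes coats, the absence of detergent preserves membranes, and cold and inhibitors limit proteolysis. Leaf age may change how many vesicles we recover and what they carry, but similarly sized coated particles should sediment much alike in both groups.

We should use the 100,000 × g pellet from every preparation for anti-GFP capture. I am quite confident it will hold most of whatever clathrin-associated effector these fractions contain.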